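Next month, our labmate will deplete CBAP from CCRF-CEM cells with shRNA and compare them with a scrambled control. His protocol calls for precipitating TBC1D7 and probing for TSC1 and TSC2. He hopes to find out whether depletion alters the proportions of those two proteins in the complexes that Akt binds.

Precipitating a subunit is customary, but it doesn't single out Akt-bound complexes. In Jurkat cells, TBC1D7, TSC1 and TSC2 baits all miss the gain in Akt-bound TSC1 that follows CBAP knockout. Knockdown produces such a gain in CCRF-CEM cells too, so he risks a false negative.

He should probe pan-Akt and IgG precipitates for TSC1, TSC2 and Akt, keeping TBC1D7 as a comparison. More TSC1 per TSC2, at constant TSC2 per Akt, means the proportions have changed. I recommend approving the protocol once pan-Akt is the main antibody.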